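When does a full response conceal a feeble signal? One example is a neutrophil, a white blood cell, handed a bead by micropipette. It readily engulfs even a bead whose coating works poorly in mixed suspension, possibly because sustained contact pushes it into acting.

Another is a sea urchin embryo whose production of the regulator β-catenin is stopped soon after fertilisation. The brief initial supply still activates its skeleton-forming genes, so they seem not to need it. The mechanisms differ, but neither outcome distinguishes just enough from plenty.

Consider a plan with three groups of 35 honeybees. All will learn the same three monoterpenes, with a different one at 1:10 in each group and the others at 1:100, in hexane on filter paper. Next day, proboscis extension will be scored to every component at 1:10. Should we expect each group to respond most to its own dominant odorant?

Again a forceful prompt is followed by an all-or-none act, leaving little room for stronger signals to outscore weaker ones. The concentrated odour resembles the pipette's contact, while a minor component's memory resembles the scant β-catenin, small but probably sufficient. Expect high, similar responses throughout, inviting the false conclusion that blend proportions don't affect learning.

Changing the timing solves the embryo problem, but bees need a weaker test. Either training concentration can mask unequal learning, so present every component at 1:1000, then 1:100, then 1:10, with briefly rewarded blend trials between tests. Confirm beforehand that separate bees can learn and discriminate each at 1:1000. This level is an empirical value from a single trio and needs a pilot, but it is where only each group's dominant odorant should still match the blend.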